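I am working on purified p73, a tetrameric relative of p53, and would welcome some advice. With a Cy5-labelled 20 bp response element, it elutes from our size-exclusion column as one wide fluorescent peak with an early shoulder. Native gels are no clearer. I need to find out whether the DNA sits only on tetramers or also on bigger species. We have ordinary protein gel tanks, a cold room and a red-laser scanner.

An SDS gel of lightly crosslinked complexes may resolve what your column blends together. It is easy to dismiss this because glutaraldehyde is poor at reacting with duplex DNA, yet p53 fixed this way retains short probes during electrophoresis. That is established only for human and mouse p53, so build a retention test into your first attempt.

Begin by titrating fresh glutaraldehyde between 0.01% and 0.5%. Take a low dose that captures the tetramer, since too much distorts migration.

Next, bind 1.5 µg p73 to 150 ng probe in 50 µl at 25°C for 15 minutes, and crosslink for another 20. Prepare unfixed and probe-only samples alongside. Load everything unheated in SDS buffer on a 4–12% MOPS gel, and run it in the cold room at 150 V for around 3.5 hours.

Record Cy5 first and protein stain second. Fluorescence that coincides with the oligomers only after fixation demonstrates retention, and each such band gives the approximate size of a DNA-carrying species. A binding-defective mutant should give a ladder without Cy5. If every band is dark, p73 may simply lose its probe in SDS.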